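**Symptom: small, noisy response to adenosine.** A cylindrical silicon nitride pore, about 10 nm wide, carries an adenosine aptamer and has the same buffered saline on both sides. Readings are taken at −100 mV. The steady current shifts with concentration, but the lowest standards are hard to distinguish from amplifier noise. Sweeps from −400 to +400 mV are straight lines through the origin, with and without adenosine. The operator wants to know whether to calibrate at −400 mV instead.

The sweeps are straight both before and after binding, so this pore does not rectify. Go ahead and use the larger voltage.

Polarity becomes a concern when an aptamer lines a rectifying pore. There, switching alters the layer's charge density and its ion permeability, and the two effects add on the low-current branch while tending to cancel on the high-current branch. This pore has a single conductance at each concentration, so either polarity gives the same fractional response.

1. Set −400 mV and confirm that the current in blank buffer, I0, is stable. Expect about four times the previous current and four times the shift, which helps against fixed amplifier noise.
2. Let each standard settle, then average the current, I, over the same length of time.
3. Plot (|I| − |I0|)/|I0| against concentration, using repeated blanks to judge the smallest detectable change.
4. Confirm that a pore carrying a scrambled sequence does not respond.

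If the baseline becomes unstable, reduce the voltage and average for longer.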